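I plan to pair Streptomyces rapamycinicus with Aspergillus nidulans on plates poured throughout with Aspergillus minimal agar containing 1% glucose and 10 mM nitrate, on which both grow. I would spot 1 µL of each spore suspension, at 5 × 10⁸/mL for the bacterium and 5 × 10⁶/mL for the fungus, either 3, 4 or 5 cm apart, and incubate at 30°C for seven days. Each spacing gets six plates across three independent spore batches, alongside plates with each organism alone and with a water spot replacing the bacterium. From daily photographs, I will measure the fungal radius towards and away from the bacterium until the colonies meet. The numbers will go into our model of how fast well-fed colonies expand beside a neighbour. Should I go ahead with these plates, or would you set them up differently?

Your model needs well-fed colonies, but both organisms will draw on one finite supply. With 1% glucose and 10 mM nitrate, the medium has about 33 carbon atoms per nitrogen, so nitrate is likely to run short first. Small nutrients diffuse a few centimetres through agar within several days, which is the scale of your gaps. Does sharing that supply spoil the measurement, though? It would be a real difficulty if you had to show that a secreted compound, and not competition, caused any slowing. Your model asks only how fast a colony expands beside a neighbour, so whatever the neighbour consumes belongs in the answer. Nitrate may eventually cap the total biomass, but you follow the growing margins only until they meet, and this standard recipe ordinarily supports vigorous, steady expansion.

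Nor is there a reason to make the agar leaner. Sparse growth can help when the readout is a subtle response to a diffusing signal, whereas you need well-fed colonies with outlines that show in photographs. One medium throughout also means that the inward and outward edges start on the same footing. The water spots and single cultures supply the comparison, and three spore batches cover variation between inocula.

I would pour the plates as you describe and go ahead, keeping the agar volume the same in every dish.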